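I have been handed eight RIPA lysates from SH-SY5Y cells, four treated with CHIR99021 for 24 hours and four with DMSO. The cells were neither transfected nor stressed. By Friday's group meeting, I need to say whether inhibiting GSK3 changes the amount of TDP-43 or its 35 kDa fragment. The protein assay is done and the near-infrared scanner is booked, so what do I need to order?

A hasty blot could report no effect while the fragment had fallen by over half. Proteintech 10782-2-AP can show full-length TDP-43 yet miss the basal fragment, despite an overlapping immunogen. I will therefore order Abcam ab57105 and use it at 1:1,000 overnight at 4°C with an anti-mouse secondary.

I will overexpose to locate the fragment, then measure each band where it is unsaturated. Results with these antibodies vary between labs, so I must first check that my DMSO lanes show a fragment strong enough to measure after such a fall.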